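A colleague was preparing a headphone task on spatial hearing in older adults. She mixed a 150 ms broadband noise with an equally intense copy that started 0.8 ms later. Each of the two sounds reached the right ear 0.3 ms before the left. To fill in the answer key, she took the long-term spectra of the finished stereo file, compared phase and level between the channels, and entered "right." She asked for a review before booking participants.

Her calculation suits this stimulus. Long-term spectra become misleading when a noise and its delayed copy carry opposite interaural time differences (ITDs). The ears then receive different interference patterns, and a large level difference near 500–750 Hz can point toward the lag while listeners mostly hear the lead. In that case, one checks whether level differences agree across frequency and gives extra weight to ITDs during rising envelopes within each band.

Here, both sounds reach the right ear first by the same amount. The copy therefore follows the original by 0.8 ms in each ear, and the entire left channel is just the right channel delayed by 0.3 ms. Lead and lag have no competing directions, so the ordinary analysis can proceed.

1. Take the Fourier transform of each complete channel.
2. Compare the magnitudes. Both ears have a gain of 2|cos(πfD)|, where f is frequency in hertz and D is 0.0008 s. The notches at 625 Hz, 1,875 Hz and so on should coincide, leaving no level difference.
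3. Find the interaural phase difference at frequencies below about 1.5 kHz. Skip the bottom of the notch, where there is too little energy for a stable estimate.
4. Divide each phase difference, in radians, by 2πf. At 400 Hz, for example, about 0.75 radians corresponds to 0.3 ms.
5. Confirm that the usable frequencies all give that ITD with the right ear ahead, and predict an image on the right.

Weighting the rising envelopes would add nothing to this decision, because emphasizing either sound selects the same side. She would need to calibrate with listeners if she wanted a perceived angle, but her answer key asks only for left or right. The entry can stand, and she can book her participants.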